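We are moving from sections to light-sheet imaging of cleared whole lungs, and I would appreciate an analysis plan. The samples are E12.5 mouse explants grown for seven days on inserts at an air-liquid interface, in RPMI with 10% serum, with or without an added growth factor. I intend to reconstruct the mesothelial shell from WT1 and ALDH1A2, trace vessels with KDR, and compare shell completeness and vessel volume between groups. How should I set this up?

Define the outer boundary from a nuclear stain or autofluorescence, because there may be no stained shell to reconstruct. A week of this culture can disturb WT1 and ALDH1A2 expression in untreated lungs, including on the side exposed to air. KDR is similarly untrustworthy. Imaging the whole volume cannot correct a change in expression.

Begin with a pilot on independent day-seven controls, since these failures are not well characterised. Stain and clear uncultured E14.5 lungs with them. If only the uncultured lungs show a proper shell, culture is a likelier explanation than clearing.

Try EMCN for vessel tracing. ACTA2 or TAGLN and POSTN are good candidates if you also want muscle and matrix. Accept each channel only if it labels the expected structures across controls.

Without that validation for WT1 or ALDH1A2, drop shell completeness and report mesothelium as not assessable. Gaps would establish neither cell loss nor a growth factor effect. If the shell is essential, test shorter cultures or validate a lineage label. Finally, confirm that the pipeline rates blinded controls as normal.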